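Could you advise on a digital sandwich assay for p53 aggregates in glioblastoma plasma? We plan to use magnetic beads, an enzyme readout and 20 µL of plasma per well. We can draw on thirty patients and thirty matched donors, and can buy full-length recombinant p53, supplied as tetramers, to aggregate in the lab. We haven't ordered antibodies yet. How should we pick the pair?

Start from the fact that your protein is built of identical subunits even when nothing is wrong with it. The customary aggregate assay catches and labels the same site, so that only objects with at least two copies give signal. That works when the normal form is a lone chain. When it is already a complex, normal and abnormal forms can both qualify.

With p53, using DO-1 on both sides makes control plasma read nearly as high as patient plasma, probably because native dimers and tetramers persist there. You could end up discarding a useful marker. Your recombinant aggregates would give no warning, since they show how brightly a pair reports its target and say nothing of what else it sees in blood.

Capture with DO-1, whose epitope is accessible in every conformation, and detect with biotinylated PAb240, whose epitope appears on unfolding. Sonicate your 20 µL of plasma in an ice-water bath for five minutes, add 80 µL diluent and capture for 30 minutes at 30°C. Follow with 0.3 µg/mL detector and then 150 pM streptavidin-β-galactosidase, ten minutes each, washing after every step.

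Run DO-1 detection alongside on at least ten patients and ten identically collected donors. Expect PAb240 to be dimmer, and choose by group separation and by how close the donors lie to the blank.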